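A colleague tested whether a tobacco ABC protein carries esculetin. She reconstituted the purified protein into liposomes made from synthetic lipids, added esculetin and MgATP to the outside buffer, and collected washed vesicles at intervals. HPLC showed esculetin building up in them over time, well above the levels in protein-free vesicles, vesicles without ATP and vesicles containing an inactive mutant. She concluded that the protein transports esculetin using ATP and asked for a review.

Her measurement suits the question. Following only the parent compound is risky in living cells that quickly glycosylate it, because an exporter can empty a large store of conjugates even as the free compound increases. Those experiments need every form counted in cells and medium. Her vesicles contain purified transporter and synthetic lipid, with no glycosyltransferase or sugar donor, so no such store can form. There is no reason to add a conjugate assay.

She should finish the analysis in the ordinary way. That means converting peak areas to moles with an esculetin standard curve, subtracting the matching values without ATP, and dividing the initial linear slope by the amount of reconstituted protein. The empty vesicles and inactive mutant show that accumulation depends on a working transporter.

Because ATP was supplied outside, the active proteins have their normally cytosolic domains facing the buffer. Movement into the vesicle therefore corresponds to movement out of the cytosol in a cell. I would accept her conclusion as written.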